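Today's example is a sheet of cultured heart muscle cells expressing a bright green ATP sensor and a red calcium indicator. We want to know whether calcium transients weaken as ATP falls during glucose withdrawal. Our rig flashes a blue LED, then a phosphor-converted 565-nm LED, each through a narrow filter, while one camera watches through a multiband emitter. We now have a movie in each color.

The words "phosphor-converted" would stop a microscopist here. Such an LED makes its yellow-green light from a shorter-wavelength pump, and some light escapes near 425 nm. You might trust the narrow filter to remove it, but filters block only over a specified range. Any violet that survives can excite our ATP sensor, whose emission goes straight through to the camera.

Now think about calculating red ΔF/F as usual. Its baseline includes green fluorescence, so every beat looks smaller. If that fluorescence changes during glucose withdrawal, the apparent beat amplitude changes too, even when calcium behaves exactly as before.

The remedy is a 450-nm longpass between the 565-nm LED and the dish. I cannot give you a standard size for the error, because it depends on the optics and sensor. Take cells expressing only the ATP sensor and measure their 565-nm frames with and without the longpass. A fall exceeding normal transmission loss tells you to repeat the experiment.

Blue light also excites the red indicator, and you may need to subtract that contribution. But the subtraction uses the red frames as its reference, so clean them first.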